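In BioID, a bait protein fused to a working biotin ligase can label its neighbors strongly while staying faint itself. On streptavidin blots, which detect biotin, γ-tubulin from Dictyostelium centrosomes behaves this way. It stays faint whether it or the neighboring scaffold CDK5RAP2 carries the ligase, yet its own fusion labels CDK5RAP2 strongly. Expecting bands to rank by distance from the ligase, with the fusion strongest, can therefore lead you to discard a working construct or dismiss a real neighbor.

One possible cause is that γ-tubulin accepts biotin poorly. Alternatively, little of it may be present in isolated centrosomes, or labeled molecules may leave for the discarded soluble pool while stable scaffolds stay and accumulate biotin. The band pattern cannot distinguish these causes, and the remedy is the same.

When an expected partner is faint, make it the bait and look for labeling of the original bait. Keep the same ligase for easier comparison. This costs a new strain, but can turn a doubtful signal into a strong one.

For any pair still in doubt, blot both strains beside a ligase-only control, using streptavidin to detect labeling and antibodies to locate both proteins. If the new fusion localizes correctly and labels the original bait above background, in a band distinct from its own, accept proximity. If only other bands are labeled, leave the pair unconfirmed and try another method, since both directions could miss a neighbor. If nothing exceeds background, troubleshoot the construct. This check can reveal a missed neighbor, but not why it was missed.

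The faint bait with strong neighbors is established qualitatively for γ-tubulin fused to the ligase BirA* in isolated Dictyostelium centrosomes, and the gain from swapping for its pairing with CDK5RAP2. In practical experience, the fusion commonly gives the strongest band, but that is not guaranteed for other baits, ligases, species or preparations.

The usual reading is right in two cases. A partner clearly labeled above background by a correctly localized bait needs no swap, because one direction supports proximity. A faint fusion that labels nothing else calls for checking expression, ligase activity and biotin supply. But when a faint fusion localizes correctly and labels its neighbors, keep it, and when an expected partner is faint, move the ligase onto it before dismissing it.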